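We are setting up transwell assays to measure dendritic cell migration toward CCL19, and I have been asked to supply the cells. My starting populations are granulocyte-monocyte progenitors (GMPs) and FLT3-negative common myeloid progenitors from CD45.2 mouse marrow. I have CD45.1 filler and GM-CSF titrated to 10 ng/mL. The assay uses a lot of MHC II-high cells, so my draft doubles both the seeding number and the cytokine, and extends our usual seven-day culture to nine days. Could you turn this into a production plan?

Grow both populations for up to three weeks and aim to harvest between days 16 and 21. GMP-derived dendritic cells (DCs) peak after the second week, and FLT3-negative common myeloid progenitors are similarly slow. The seven-day routine reflects the faster monocyte-dendritic cell progenitors. Doubling the input does not remove the lag, and GM-CSF above roughly 10 ng/mL reportedly alters yield without altering timing.

1. Plate 500–1,000 progenitors with 50,000 filler cells per well in 24-well plates.
2. Swap half the medium for fresh GM-CSF medium every three to four days.
3. Sample replicate wells on days 7, 14, 17 and 21. Yield equals live cells × CD45.2 fraction × DC fraction within that gate. Schedule migration assays by this count rather than by purity.
4. Lift loosely attached cells with gentle pipetting only, and sort live CD45.2+ CD11c+ MHC II-high cells.
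5. Check that the GMP-derived DCs are predominantly CD32b-positive, using an Fc block that leaves CD32b detectable.

Keep the sampling step, because the schedule comes from one group using GM-CSF-conditioned medium and your peak may differ.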